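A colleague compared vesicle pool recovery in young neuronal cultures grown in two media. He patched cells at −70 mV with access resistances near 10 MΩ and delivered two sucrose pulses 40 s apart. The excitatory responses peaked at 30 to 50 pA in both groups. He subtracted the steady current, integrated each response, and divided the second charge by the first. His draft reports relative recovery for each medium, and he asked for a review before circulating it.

The currents are no larger than 50 pA, which makes the voltage lost at the pipette negligible. Across 10 MΩ, that current drops only 0.5 mV out of a driving force of about 70 mV.

This is worth noticing because sucrose can increase access resistance between pulses. When responses reach nanoamperes, the increase takes away enough driving force to depress the second response and imitate poor refilling. Such experiments need a resistance reading before each pulse and an assessment of the resulting bias.

Here, even a doubling to 20 MΩ would add just 0.5 mV of error. For a completely recovered response, the expected peak ratio would be 1/(1 + 0.5/70), or about 0.99. A shift of under one percent has no practical bearing on his comparison, and both media give responses in the same range.

His analysis is sound as it stands. There is no reason to correct the traces or repeat the work with an antagonist. Relative recovery of sucrose-evoked charge is the right description, and he can circulate the draft.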